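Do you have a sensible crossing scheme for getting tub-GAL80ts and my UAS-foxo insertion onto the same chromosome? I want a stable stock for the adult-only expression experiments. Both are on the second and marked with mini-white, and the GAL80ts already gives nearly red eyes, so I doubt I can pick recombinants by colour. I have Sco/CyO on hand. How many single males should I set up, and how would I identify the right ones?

I'd recombine them in females, set up about 50 single males and identify them by PCR.

- Cross tub-GAL80ts to UAS-foxo and collect non-Curly virgin daughters, since males don't recombine.
- Mate 15 to 20 of these to Sco/CyO males.
- Cross Curly, non-Sco sons singly to three Sco/CyO virgins each. Skip white-eyed sons and favour the darkest eyes, compared just after eclosion.
- Once larvae appear, squash each father and PCR for both transgenes, with the parental stocks as controls. Pair a vector primer with a foxo primer to avoid amplifying the endogenous gene.
- From double positives, intercross Curly, non-Sco offspring, keeping two or three independent lines.

Allow about seven weeks at 25°C. With insertions 10 cM apart, 5% of sons carry both, so 50 gives you over a 90% chance. White-eyed sons are the reciprocal recombinants (assuming a white mutant background throughout), so their frequency estimates your yield. If it is only 1 to 2%, screen 150 to 200, or switch to a third-chromosome tub-GAL80ts.

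Confirm the lines by crossing to GMR-GAL4. Eyes should be near normal at 18°C and small and rough at 29°C. Run UAS-foxo alone alongside to check that it gives a phenotype at 18°C. This can also replace the PCR if you don't mind the extra vials.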